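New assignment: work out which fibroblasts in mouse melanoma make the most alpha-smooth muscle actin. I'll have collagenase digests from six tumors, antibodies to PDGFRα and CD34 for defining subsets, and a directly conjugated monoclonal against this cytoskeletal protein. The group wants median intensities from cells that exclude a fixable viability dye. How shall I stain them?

I'm going to attribute a cell's entire signal to its interior, which goes wrong whenever the target also collects on the exterior. Bacteriophage clinging to mammalian cells, for instance, get tallied as having entered. These very fibroblasts pose that problem with CXCL12: the CD34-low cells capture it and look like producers unless surface staining and transcripts are examined.

But capture needs a supply of protein released by one cell and bound by another. This actin is made in the cytoplasm and assembled into filaments there. It isn't a secreted ligand, so that supply is missing, and specific staining in viable cells reflects their own protein.

I'll apply the viability dye and subset markers, fix, permeabilize and stain for actin with the usual background control, then compare the medians directly.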